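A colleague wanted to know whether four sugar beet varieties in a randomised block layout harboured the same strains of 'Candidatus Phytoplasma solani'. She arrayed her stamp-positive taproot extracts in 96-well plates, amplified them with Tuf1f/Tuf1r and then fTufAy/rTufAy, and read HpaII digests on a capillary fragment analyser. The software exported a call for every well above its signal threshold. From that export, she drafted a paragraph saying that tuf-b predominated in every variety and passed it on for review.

The export needs checking against the plate map first. These primers can leave close to half of infected taproots without a usable product, and a signal threshold drops those wells silently. Capillary detection cannot type DNA that never amplified.

For every blank or weak well, she should amplify the stock extract with fusAF1/tufBR1 and reamplify with fusAF2/tufBR1. This semi-nested rescue can make coverage nearly complete, so it comes ahead of rerunning plates. Experience with it is still narrow, and her own counts for each primer system will show how well it works here.

The tuf-b conclusion is also premature, since HpaII does not distinguish tuf-b from tuf-d. Every product, including those already called, needs a TaiI digest at 65°C alongside a separate HpaII digest at 37°C. Rescue amplicons differ in length, so the analyser needs tuf-a, tuf-b and tuf-d reference traces for each system.

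She can compare varieties after sequencing representatives to verify the calls. Wells that remain blank should be listed with their stamp data as partial genotypes.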